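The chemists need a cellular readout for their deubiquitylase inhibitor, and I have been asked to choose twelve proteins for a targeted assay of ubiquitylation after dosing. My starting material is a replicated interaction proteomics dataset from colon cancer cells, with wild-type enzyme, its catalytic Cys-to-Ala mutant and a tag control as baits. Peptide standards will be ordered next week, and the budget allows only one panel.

This panel only works if it contains substrates. Choosing solely by mutant-over-wild-type enrichment could miss them, because the mutant may be occupied by free ubiquitin. I'll draw instead from everything that either bait enriches over tag, at twofold and a 5% false discovery rate, reserving places for consistent wild-type-only binders. That mechanism is unproven, so I'll check the pulldowns for mutant-specific mono- and di-ubiquitin and reserve more places if those bands are strong. Before buying standards, I'll test whether recombinant enzyme removes ubiquitin from my picks.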